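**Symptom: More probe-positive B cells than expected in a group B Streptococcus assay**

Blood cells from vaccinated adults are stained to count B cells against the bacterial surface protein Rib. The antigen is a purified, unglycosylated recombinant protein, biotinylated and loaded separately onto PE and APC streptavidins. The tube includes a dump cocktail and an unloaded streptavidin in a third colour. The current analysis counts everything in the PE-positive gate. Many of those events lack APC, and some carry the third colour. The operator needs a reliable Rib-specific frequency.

**Remedy:** Require both PE and APC, and exclude cells that bind the unloaded streptavidin. Apply this gate to live, single, dump-negative B cells, then divide the count by total B cells. The existing files can be reanalysed without restaining.

**Cause:** A single-colour gate admits B cells that recognise the fluorochrome or streptavidin. Fluorochrome binders generally take up only one probe, while streptavidin binders also take up the decoy.

**What to rule out:** These gates are insufficient when the probe is a sialylated capsular polysaccharide from this organism. Some B cells then appear to bind the antigen through Siglecs, which calls for 10 µg/mL anti-Siglec-9 before staining. The Rib preparation here is unglycosylated and offers no sialic acid to bind. No Siglec block is needed, and conventional gating is appropriate.

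**Confirmation:** Check compensation and set the boundaries with a no-probe control. In the next run, spin the probes to remove aggregates and pre-incubate one aliquot with excess unlabelled Rib. The double-positive, decoy-negative population should largely disappear in that aliquot.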